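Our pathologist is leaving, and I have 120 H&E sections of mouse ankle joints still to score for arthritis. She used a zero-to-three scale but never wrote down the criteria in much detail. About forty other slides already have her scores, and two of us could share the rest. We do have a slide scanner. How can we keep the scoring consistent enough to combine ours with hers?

Use her forty slides as your reference set, and get an hour with her before she leaves.

- Scan them, have her explain each grade and the borderline cases on about fifteen, and write a one-page illustrated rubric covering inflammation, pannus and erosion as she weighs them.
- Independently score the other twenty-five blind. Aim for a weighted kappa of about 0.7 or better against her, and check that neither of you runs consistently high or low.
- Both score all 120, coded and shuffled, with some of hers slipped in to catch drift. Settle disagreements together. If you must split them, balance treatment groups between you and overlap on thirty.

If you can't match her, rescore her forty and use only your scores, which adds just a few hours.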